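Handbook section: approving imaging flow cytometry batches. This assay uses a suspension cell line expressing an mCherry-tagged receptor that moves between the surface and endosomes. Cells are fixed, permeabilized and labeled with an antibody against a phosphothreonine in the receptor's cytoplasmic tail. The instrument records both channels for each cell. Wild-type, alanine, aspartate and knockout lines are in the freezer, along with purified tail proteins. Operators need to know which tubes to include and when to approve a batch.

The tag channel counts all receptor, whereas the antibody channel counts only the modified fraction, which may be short-lived and located elsewhere. A gate requiring a stained rim on untreated wild type can therefore discard good batches. So can a gate requiring every mutant to be dark.

1. Blot phosphorylated wild-type, phosphatase-treated, alanine and aspartate proteins side by side. If aspartate is recognized and the dephosphorylated and alanine forms are weak or blank, try the aspartate line as a positive. Phosphatases cannot remove its epitope, so it can stain where wild type cannot. It proves detection only, and many antibodies do not bind it.
2. Compare internalization among the lines. Slower uptake of the alanine receptor suggests that the phosphorylated form should be sought inside.
3. Run wild type with and without a recycling block shown to accumulate mCherry internally. This is the key pair, because trapping can make a fleeting pool visible.
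4. Draw separate rim and interior masks, and measure intensity and colocalization with the tag in each. Whole-cell totals hide where the signal lies.
5. Treat the negatives identically, because trapping may also concentrate cross-reacting proteins. Use a knockout that also lacks relatives sharing the epitope, and verify that the alanine line has no tag-associated staining.
6. Compare aspartate and wild-type rims. A stained mimic rim argues against inadequate antibody access.
7. Set gates from these controls over independent runs, since cutoffs do not transfer between assays.

Once the antibody is validated this way, approve batches in which the mimic signal follows its tag, treated wild type gains tag-associated interior signal, and treated negatives do not. Reject batches when established positives fail or negatives copy their pattern. A dark rim on untreated wild type is acceptable.

Support for this scheme comes from one antibody with overexpressed protein, so confirm it locally. Interior staining alone does not show that phosphorylation drives uptake, because the block may induce phosphorylation and surface epitopes may be masked.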